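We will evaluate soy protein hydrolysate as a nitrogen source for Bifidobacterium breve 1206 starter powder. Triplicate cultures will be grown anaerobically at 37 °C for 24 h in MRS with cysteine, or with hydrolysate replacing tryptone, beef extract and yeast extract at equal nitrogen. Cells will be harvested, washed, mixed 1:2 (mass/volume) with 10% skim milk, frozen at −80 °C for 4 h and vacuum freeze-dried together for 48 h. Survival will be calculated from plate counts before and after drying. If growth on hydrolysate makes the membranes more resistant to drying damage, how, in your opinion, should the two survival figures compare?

Freeze-drying kills bifidobacteria in large part by damaging their membranes, so cells with more resistant membranes should more often recover and form colonies. Expressing survival as the count after drying divided by the count before, on the same sample basis, allows for any difference in growth yield between the media.

Skim milk is itself protective, which raises the question of whether it could create the difference. To do that, it would have to be applied differently to the two cultures. Here both are washed to remove spent medium, mixed with the same 10% milk at the same ratio, frozen alike and dried in one run. The milk should raise survival in both, and may influence how wide the gap is, but any difference in how the cells fare in it traces back to how they were grown. It is also a realistic carrier for a starter powder.

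The hydrolysate-grown cultures should therefore show a higher percentage survival than those grown in MRS with cysteine, by a margin your triplicates will estimate.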